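If you crystallized an enzyme with only zinc added, you would naturally assume that the metal inside was zinc. Yet it can be manganese, probably carried over from the bacteria that made the protein. Your software won't object. It will make the zinc partly absent or more mobile, and fit the data nicely.

Now take a dengue diagnostic model to another city, and estimate how common the disease is by assuming that cases and non-cases each have the same blood profiles as back home. You can get too high a figure, probably because unrelated local differences are counted as dengue. Both times, we have declared something known, and our mistake has moved into the unknown.

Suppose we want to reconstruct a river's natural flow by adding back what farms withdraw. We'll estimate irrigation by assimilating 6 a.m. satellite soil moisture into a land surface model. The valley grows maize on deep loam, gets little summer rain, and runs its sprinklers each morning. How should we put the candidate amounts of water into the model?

Whatever we do, we will be declaring a schedule, as we declared a metal or a blood profile. The amount is our unknown, so that is where a wrong schedule will show up. The analogy can't give us the sign. For that, you need to know that bursts can leave modeled soil wetter overall than an equal, unbroken supply. Choose a constant rate, and we may credit the river with water it never carried.

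How much? An offset of 0.01 cm³/cm³ can change irrigation by 20% or more, so withdrawals could be overstated by about half, even with superb weekly correlation. Fortunately, we need no X-rays or diagnostic tests, because we can ask the farmers. Give every ensemble member their hours and days, or report the range across plausible schedules. And since groups get differing results, simulate a known season, retrieve it with matched and constant schedules, and compare the totals.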